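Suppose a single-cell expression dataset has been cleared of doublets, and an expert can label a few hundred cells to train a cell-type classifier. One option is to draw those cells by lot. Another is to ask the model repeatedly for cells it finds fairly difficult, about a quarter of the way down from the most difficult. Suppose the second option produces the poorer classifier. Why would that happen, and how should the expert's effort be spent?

It does happen, consistently. In cleaned single-cell RNA, single-nucleus RNA and mass cytometry data with 100 to 500 reliable labels, selection at the 75th percentile of entropy loses to random sampling.

Consider how the data arise. Each profile is a noisy measurement of a cell, some types are scarce, and related types overlap. Occasionally two cells are measured as one. A classifier gives each profile class probabilities p, whose spread is the entropy, H = −Σ p log p. An unfamiliar type, a boundary cell and a doublet can all score high. Entropy alone therefore cannot tell you which profiles are invalid, and retreating from the top discards difficult real cells along with any doublets.

Why the retreat ends up below random sampling has not been tested. A narrow band might miss rare types and hard boundaries while also giving up the breadth of a random draw. It might instead keep returning nearly identical cells.

The practical rule is the same under either account: deal with validity separately, and use entropy to choose among valid cells.

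1. Remove doublets before selection.
2. Visit the expected types in rotation, taking the remaining cell with the highest mean expression of each type's known markers, until you have labeled 20.
3. Fit a random forest to those cells using the first 20 principal components of centered, scaled log expression. Use arcsinh in place of log for mass cytometry.
4. Label the ten unlabeled cells with the largest H, omitting any independently shown to be doublets or debris.
5. Refit and repeat step 4 until the budget is used.

The full procedure consistently beats a random draw, with the marker-based start possibly earning some of the credit. Begin with markers, then spend the expert's time on the most uncertain cells.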